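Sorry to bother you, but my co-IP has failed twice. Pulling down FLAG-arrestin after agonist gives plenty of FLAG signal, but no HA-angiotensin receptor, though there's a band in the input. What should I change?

Most likely the complex is falling apart during lysis and washing, so I'd crosslink before lysis. Stimulate with 100 nM to 1 µM angiotensin II for 5 to 10 minutes, then add fresh 1 to 2 mM DSP in PBS or HEPES buffer for 30 minutes at room temperature, keeping agonist present. Quench with 50 mM Tris for 15 minutes.

I'd also change two other steps in the same run:

- Solubilize gently, since harsh detergents disrupt the complex. Use 0.5 to 1% dodecyl maltoside with 150 mM NaCl, protease and phosphatase inhibitors, and no reducing agent. Bind for two hours at 4 °C and wash three times quickly in 0.1% detergent.
- Avoid boiling the beads, which can aggregate the receptor. Elute with 150 µg/ml 3xFLAG peptide, then add sample buffer with 50 mM DTT for 30 minutes at 37 °C to cleave the DSP.

Compare samples with and without agonist and DSP, and include cells lacking FLAG-arrestin. Recovery only with DSP points to dissociation, while HA signal at the top of the gel suggests aggregation.

If it's still blank, check surface expression, because a sharp input band may be immature ER receptor that never meets agonist. Mature receptor usually runs as a higher smear. If surface expression is good, try pulling down through HA, or measure recruitment by BRET.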